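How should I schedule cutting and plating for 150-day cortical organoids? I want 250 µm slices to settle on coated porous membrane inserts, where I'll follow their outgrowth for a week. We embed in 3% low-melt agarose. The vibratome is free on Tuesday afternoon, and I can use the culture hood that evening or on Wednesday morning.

**Best answer:** Any gap between preparation and use is worth considering, because tissue goes on changing while it waits and brings those changes to the next step. With mature organoid slices, days spent floating can prevent attachment to coated glass, perhaps because the cut surface heals. That is why slices meant for glass get only 1–3 hours of recovery.

Your longest possible gap, though, is one night, and your surface is a coated porous membrane. Overnight recovery works with that combination.

So take the ordinary route. Section on Tuesday, leave the slices in medium in the incubator, and move those with healthy rims onto the inserts on Wednesday morning.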